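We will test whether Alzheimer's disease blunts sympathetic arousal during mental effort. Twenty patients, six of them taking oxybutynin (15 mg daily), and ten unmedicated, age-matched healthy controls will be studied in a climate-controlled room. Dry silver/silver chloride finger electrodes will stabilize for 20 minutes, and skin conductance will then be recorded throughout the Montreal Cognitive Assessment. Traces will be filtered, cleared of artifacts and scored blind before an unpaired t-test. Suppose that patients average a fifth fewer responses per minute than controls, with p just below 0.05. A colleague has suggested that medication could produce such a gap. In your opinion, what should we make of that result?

I start with what the electrodes measure, which is sweating. The nerves to the sweat glands are sympathetic, but they release acetylcholine onto muscarinic receptors, and oxybutynin blocks those receptors. A patient could therefore have normal sympathetic bursts that produce responses too small to count. At 15 mg daily I would expect substantial suppression, since lower doses are used to treat excessive palmar sweating.

Could six people move the mean enough? They make up 30% of the patients, so if the other fourteen were entirely normal, the six would need to lose about two thirds of their responses to produce a 20% gap. That seems plausible at this dose, because shrinking responses fall below the scoring threshold and some people may barely respond at all. Even a loss of one third would explain half the gap, and with p just below 0.05, a much smaller contribution could decide significance. Climate control, filtering and blind scoring cannot recover sweat that was never secreted.

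I also wonder about cholinesterase inhibitors, which are common in Alzheimer's disease, although none are listed here. They prolong the action of acetylcholine and tend to increase sweating. If anything, they would hide a deficit, so they are a poor explanation for this one.

I think your colleague is right, and I would not read this result as evidence that the disease blunts sympathetic arousal. Oxybutynin probably accounts for much of the gap and could account for all of it. I would plot the six users separately and compare the other fourteen with controls, looking at the effect size and its interval, since significance could vanish simply through smaller numbers. If the fourteen resemble controls, the drug is the likely explanation, whereas a persisting gap near a fifth would support a disease effect. For the study itself, I would exclude antimuscarinic users or arrange a washout with their prescribers.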